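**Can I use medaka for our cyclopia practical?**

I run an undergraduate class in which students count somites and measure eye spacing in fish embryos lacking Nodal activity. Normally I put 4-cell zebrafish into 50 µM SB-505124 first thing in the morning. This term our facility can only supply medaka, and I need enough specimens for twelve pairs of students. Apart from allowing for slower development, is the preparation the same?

No, you must dose later, because medaka treated before the blastula stage tend to disintegrate. Keep the eggs drug-free at 28 °C, chorions on, until they look like blastulae (stages 10–11, around 6–8 hours old). Then, before gastrulation, add only 7.5 µM SB-505124 and keep them in it. At about 45 hours, students should see whole embryos with somites missing, serious nervous system defects and often cyclopia. Experience with this recipe is limited, so rehearse it on one clutch, with solvent controls, before class.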